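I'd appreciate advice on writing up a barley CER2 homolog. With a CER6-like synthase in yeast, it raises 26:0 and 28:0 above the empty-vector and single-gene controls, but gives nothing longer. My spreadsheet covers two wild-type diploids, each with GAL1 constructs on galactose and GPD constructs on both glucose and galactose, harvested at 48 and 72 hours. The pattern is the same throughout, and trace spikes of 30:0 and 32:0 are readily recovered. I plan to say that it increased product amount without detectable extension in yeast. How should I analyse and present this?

What stands out is that your spreadsheet already includes GPD on glucose at 72 hours in two wild-type diploids. An accessory protein can be mislabelled as affecting only quantity when the evidence comes solely from a short galactose induction, or from an elongase-deletion haploid. Your result persists across promoters, sugars, times and hosts, so take the straightforward reading and write it up.

1. Normalize each fatty acid to the internal standard and cell dry weight.
2. Sum the very long chain products for each independent culture. Compare the pair with the synthase alone within each condition, giving the ratio and its confidence interval.
3. Tabulate the longest detected product separately, including all controls.
4. Give detection limits for 30:0 and 32:0 from your spiked samples.
5. List the promoter, medium, harvest time and strain beside each result.

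Your proposed sentence is justified for this synthase under the conditions tested, and needs no further yeast cultures. Keep the words "in yeast", since a claim about barley itself would require mutants or complementation.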